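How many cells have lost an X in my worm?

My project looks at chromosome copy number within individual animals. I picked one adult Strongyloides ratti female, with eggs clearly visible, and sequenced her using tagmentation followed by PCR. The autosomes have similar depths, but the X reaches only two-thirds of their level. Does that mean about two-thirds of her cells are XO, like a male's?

She may be XX throughout. PCR can shortchange very AT-rich sequence, and this species' X is about two percentage points AT-richer than its autosomes. That is the likely reason normal XX animals can show ratios near 0.7, mimicking XO cells or, in pools, males.

Sequence several known XX controls with matching input, library chemistry, cycling, instrument and filters. Divide your worm's X:autosome ratio by their average. A result near 1 gives no evidence of loss, whereas fully XO material should give 0.5. The effect is thinly documented and reports conflict, so verify it with your kit.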